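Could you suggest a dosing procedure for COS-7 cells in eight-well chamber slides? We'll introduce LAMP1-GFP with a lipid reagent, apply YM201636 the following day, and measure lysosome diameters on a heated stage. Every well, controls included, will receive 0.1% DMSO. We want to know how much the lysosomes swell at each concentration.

Solvent effects are the usual concern, but your DMSO is low and matched throughout. I'd think more about two preparations occupying the same small well in succession. Liquid lingers in corners, and traces of the first can make the second less soluble.

For unknown reasons, YM201636 has been seen to precipitate with various transfection reagents. I can only suspect it with yours, but it would make the lysosomes seem less sensitive than they are, and unevenly so between wells.

Give every chamber at least three gentle washes with warm, drug-free complete medium, never letting it dry. Then add drug prepared in fresh medium and start timing. Swelling alone won't confirm delivery, as HeLa cells respond mildly to just 100 nM. Instead, inspect for crystals against a transfected vehicle well, and give the same drug medium to mock-transfected and untransfected wells, which should respond alike. Add washes if either check fails, and then establish your COS-7 doses and timing in washed cells.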